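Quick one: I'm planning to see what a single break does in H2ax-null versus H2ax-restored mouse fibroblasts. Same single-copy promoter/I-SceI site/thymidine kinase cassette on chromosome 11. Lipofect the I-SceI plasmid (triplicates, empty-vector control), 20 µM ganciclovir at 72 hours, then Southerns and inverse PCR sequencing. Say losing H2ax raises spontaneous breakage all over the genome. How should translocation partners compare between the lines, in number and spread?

A translocation needs a second broken end, so I'm asking what supplies it besides spontaneous damage. I-SceI tolerates some mismatches in its 18-base-pair site and can cut cryptic genomic sites. To dominate the partners, those cuts would have to outnumber spontaneous breaks, but they are few, inefficiently cut and shared by both lines. They might add an occasional recurrent partner, recognisable from an I-SceI-like sequence at the junction. I doubt they would erase the difference.

The lipofected plasmid also supplies DNA ends that can be captured at the break. Such insertions, along with local deletions, will inactivate thymidine kinase and probably account for most resistant clones. That lowers my yield, but Southerns and sequencing should sort them out, provided I check that an apparent distant partner isn't merely a short inserted fragment.

Ganciclovir itself damages DNA once phosphorylated, and can pass in that form to neighbouring cells. However, it arrives at 72 hours, after most cutting and joining, and clones that have lost the kinase barely activate it. At ordinary sparse selection densities, I wouldn't expect it to create or remove many of these junctions.

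I therefore expect more translocations in the H2ax-null line, with mostly different partners scattered over many chromosomes, and some preference for rearrangements within chromosome 11 because of proximity. The restored line should give few or none, possibly too few to define a spread. Even in the null line, translocations should be a minority of resistant clones.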